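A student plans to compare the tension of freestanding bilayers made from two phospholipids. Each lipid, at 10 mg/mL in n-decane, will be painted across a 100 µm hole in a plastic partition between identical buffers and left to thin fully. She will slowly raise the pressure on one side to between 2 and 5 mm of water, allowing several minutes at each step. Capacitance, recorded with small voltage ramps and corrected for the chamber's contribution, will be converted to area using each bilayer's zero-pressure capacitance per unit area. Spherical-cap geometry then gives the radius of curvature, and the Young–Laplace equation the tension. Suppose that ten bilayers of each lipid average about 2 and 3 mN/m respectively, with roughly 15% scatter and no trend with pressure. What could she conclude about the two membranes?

The obvious reading is that the second lipid forms bilayers with about 1.5 times the tension of the first. With 15% scatter and ten membranes each, the standard error of each mean is roughly 5%, so the difference is well resolved.

The conversion assumes that capacitance per unit area stays constant as the membrane bulges. If material drawn from the torus changed the decane content, a change in thickness would be misread as a change in area. This deserves a thought because the area gains are small, roughly 1.5 to 12% for the first lipid and 0.7 to 5% for the second.

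However, the bilayer grows by recruiting material from a large reservoir at essentially constant tension, so it has little reason to settle at a new thickness, and several minutes per step gives it time to relax. Her data also test the assumption. A fixed shift or drift in specific capacitance would distort the small bulges far more than the large ones, making the apparent tension vary with pressure, and she sees no such trend. To escape notice and create the whole difference, an error would have to track the area gain at every step and distort it roughly twofold in one lipid relative to the other, which is implausible.

The straightforward conclusion holds. In these decane-containing membranes and this buffer, the tensions are about 2 and 3 mN/m, with the second roughly 50% higher.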